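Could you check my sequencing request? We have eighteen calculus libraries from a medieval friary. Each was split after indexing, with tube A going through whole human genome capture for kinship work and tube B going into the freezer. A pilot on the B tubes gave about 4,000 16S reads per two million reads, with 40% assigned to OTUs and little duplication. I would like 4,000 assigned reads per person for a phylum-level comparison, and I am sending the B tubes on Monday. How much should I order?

Your B tubes were set aside before capture, so they are ordinary shotgun libraries, and your pilot measured the very material you will sequence. You can scale directly from it.

The A tubes would need a different budget. Whole human genome capture can roughly halve the fraction of apparent 16S reads assigned to OTUs in calculus. This can happen while the 16S proportion holds steady, human content stays below 1%, and human fragments get longer, although the reads still assigned give similar phylum proportions. Your B tubes never met the baits, so no such allowance applies.

1. Confirm the tube labels against the sample sheet before shipping, since both halves carry the same indexes.

2. Calculate the expected yield as the 16S read count multiplied by the shotgun assignment rate. Your pilot gives 4,000 × 0.40 = 1,600 assigned reads per two million, or 800 per million.

3. Divide your target by that yield. Reaching 4,000 assigned reads takes five million reads per library, or ninety million for all eighteen.

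4. Repeat the calculation with each library's own pilot figures, and give weaker libraries a larger share of the pool. Add your facility's normal margin for uneven pooling.

5. Look at duplication for each library. Your low pilot values are encouraging, but any library with few distinct molecules will gain less from extra sequencing than the arithmetic suggests.

6. Process the new reads with the pilot's trimming settings, databases, and identity threshold, so that the 40% rate remains applicable.

7. Choose the rarefaction depth from the assigned counts you actually obtain, and compare phylum proportions at that common depth.

Order ninety million reads plus the usual margin, and send the tubes on Monday as planned.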